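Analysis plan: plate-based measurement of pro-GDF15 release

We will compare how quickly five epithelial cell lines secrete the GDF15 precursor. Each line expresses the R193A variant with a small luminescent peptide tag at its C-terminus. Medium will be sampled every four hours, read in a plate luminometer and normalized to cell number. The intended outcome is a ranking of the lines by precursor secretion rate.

Luminescence will count as precursor only after validation in each line, because cleaved products also carry the tag. R193A resists processing in SW480 but releases mature-sized protein from Caco-2, conceivably through an untested site at residues 209–212.

We will screen the full precursor for backup motifs, meaning two arginines separated by two residues. For every host, reduced medium from vector, wild-type and mutant cultures will be blotted for the tag, and mature/(mature + precursor) calculated. Only lines whose mutant yields negligible mature protein will be ranked. The others will need a revised, revalidated construct.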